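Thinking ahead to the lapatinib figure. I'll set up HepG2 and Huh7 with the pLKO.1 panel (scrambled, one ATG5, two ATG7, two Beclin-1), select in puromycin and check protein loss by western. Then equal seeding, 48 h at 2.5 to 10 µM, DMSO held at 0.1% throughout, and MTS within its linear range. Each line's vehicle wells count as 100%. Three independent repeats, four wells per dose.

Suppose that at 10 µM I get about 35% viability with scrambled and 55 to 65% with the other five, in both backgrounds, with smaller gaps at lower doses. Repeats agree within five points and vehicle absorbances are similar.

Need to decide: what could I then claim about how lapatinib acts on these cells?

A gain of 20 to 30 points is well beyond your five-point variation, so the question is what else could produce it. Transduction, puromycin selection or hairpin expression might make cells more tolerant, but your scrambled cells undergo all three. Those effects would have to favour all five targeting constructs over scrambled in both backgrounds, which is unlikely. Sequence-specific off-target effects are an equally poor explanation when five hairpins against three genes agree.

Knockdown could also slow growth or change MTS reduction, making the cells look less sensitive. However, equal seeding gives you similar vehicle absorbances, each line is normalised to itself, and the assay is in its linear range. That leaves little room for a baseline difference large enough to raise the remaining signal roughly 1.6- to 1.9-fold. Smaller gaps at lower doses are expected, since there is less drug effect to reverse.

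With protein loss confirmed, you could claim that ATG5, ATG7 and Beclin-1 are needed for lapatinib's full effect on viability in HepG2 and Huh7, supporting the conclusion that autophagy contributes to the drug's action under these conditions. If autophagy were mainly protective, knockdown should have sensitised the cells. Describe the protection as partial, since the remaining effect could reflect residual autophagy or other mechanisms. Keep the wording to viability measured by MTS, as the more specific claim of autophagic cell death would need direct measurements of death and autophagic flux.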